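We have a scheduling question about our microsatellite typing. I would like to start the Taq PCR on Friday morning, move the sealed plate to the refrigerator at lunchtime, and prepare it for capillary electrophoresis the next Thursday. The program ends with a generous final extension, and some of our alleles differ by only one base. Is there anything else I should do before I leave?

Yes, put the plate at −20°C as soon as it finishes. Alternatively, add three volumes of formamide or EDTA to about 3 mM. In a refrigerator, Taq can follow the normal A-tail with a second untemplated nucleotide, creating a peak one base too long that grows at the true allele's expense. A generous final extension encourages this, and denaturing on Thursday will not undo it. Not every assay is affected, so run one aliquot on Friday and compare sizes afterward. A completely shifted allele still looks like one clean peak.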